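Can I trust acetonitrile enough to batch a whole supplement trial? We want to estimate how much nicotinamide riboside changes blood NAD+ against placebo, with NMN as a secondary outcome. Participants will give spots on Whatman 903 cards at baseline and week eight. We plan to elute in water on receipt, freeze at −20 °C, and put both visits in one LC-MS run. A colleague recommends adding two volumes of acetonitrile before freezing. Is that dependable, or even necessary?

For NAD+, it is both. Left in water, your baseline eluates would have time to reach around 1.5 to nearly 3 times their true starting reading, while week-eight eluates would be almost fresh. A real increase could shrink or vanish, and the placebo group could appear to decline. Sharing a run does nothing about that difference in age.

Bringing the eluate to 67% acetonitrile before freezing prevents the rise over a couple of months. Use, for example, 160 µL per 80 µL of eluate. It cannot rescue tubes already stored in water, so those need new extracts from spare spots with validated storage, or recollection where that is still meaningful.

Your longest wait may exceed two months. Before enrolment, measure a few donors' eluates immediately and again after that full interval, frozen with and without solvent, and accept only 85–115% of the initial value. Check recovery against fresh blood as well.

NMN needs different handling. It reads low after storage, and lower still in acetonitrile with untreated cards. Batch the NAD+ in acetonitrile, and measure NMN in a separate portion on elution day.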